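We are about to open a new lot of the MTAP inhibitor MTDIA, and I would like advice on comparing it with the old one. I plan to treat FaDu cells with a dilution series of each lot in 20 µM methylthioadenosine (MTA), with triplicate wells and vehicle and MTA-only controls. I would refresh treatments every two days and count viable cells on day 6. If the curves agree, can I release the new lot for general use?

Yes, your six-day comparison will answer that. Short MTDIA assays mislead when a slow-responding line is declared resistant. Prostate cancer lines, for example, look unaffected at four to six days with MTA and respond to nanomolar doses by day 12, well after a faster control has responded.

Your cells are FaDu, which respond within six days when MTA is supplied. You are reading the effect in the very line known to show it in that window, and you are not using its timing to judge any other line. Whatever causes the lag in prostate cells, it does not affect this comparison.

Run the two lots side by side as planned. On day 6, express each viable count as a percentage of the MTA-only mean, fit a dose-response curve for each lot, and read off the concentration that gives 50% of control. Record these as six-day IC50s in 20 µM MTA. If both lots inhibit growth and their curves agree within your usual assay variation, release the new lot.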